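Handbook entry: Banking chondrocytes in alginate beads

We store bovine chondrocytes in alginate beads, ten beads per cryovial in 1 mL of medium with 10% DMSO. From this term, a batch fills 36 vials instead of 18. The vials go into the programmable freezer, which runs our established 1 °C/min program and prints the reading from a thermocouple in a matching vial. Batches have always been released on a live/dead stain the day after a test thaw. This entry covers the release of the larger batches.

Doubling the load would matter in a passive container, where insulation, thermal mass and starting temperature determine how quickly samples cool. Cells cooled too fast can stain well the next day, then stop growing and die. A change of load in such a container calls for dummy runs and a pilot followed to 96 hours.

Our freezer actively controls the ramp and records the sample temperature on every run. The cooling rate is known, and the cells, gel and medium are unchanged, so use the normal release procedure.

1. Fill every vial to 1 mL, including the thermocouple vial. Its reading represents the others only if the volumes match.
2. Keep to the usual equilibration time. Label the extra vials beforehand, because prolonged exposure to DMSO harms cells.
3. Load the rack within its rated capacity and start the established program. Gas must circulate freely to cool the vials evenly.
4. Read and file the printout as usual. The passage from −10 to −40 °C should take about 30 minutes. Hold the batch if there was an alarm or a departure from the program, since routine release assumes a normal run.
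5. Move the vials promptly to liquid nitrogen storage, keeping them cold on the way. Small volumes warm quickly in room air.
6. Thaw the test vials at 37 °C, wash out the DMSO and culture the beads for 24 hours. Staining straight after thawing tends to overstate survival.
7. Stain the beads and count cells at several depths, because the surface may differ from the center. Calculate percent viability as 100 × live cells / (live cells + dead cells).
8. Release the batch if it meets the existing limit, and enter the result in the inventory so that drift between batches can be seen.

The move to 36 vials needs no separate cooling study or extended culture.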